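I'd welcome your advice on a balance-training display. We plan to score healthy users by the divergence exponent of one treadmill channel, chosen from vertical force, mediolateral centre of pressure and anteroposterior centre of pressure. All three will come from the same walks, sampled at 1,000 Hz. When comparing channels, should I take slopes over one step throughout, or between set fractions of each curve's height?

Differences in walking speed would be the usual concern, but your channels are recorded simultaneously, so they share the same speed.

What catches my attention is that you would audition dissimilar candidates on a single set of terms. Such trials partly measure how well the terms suit each entrant. People screening RNA-making enzymes run into this when they use the standard enzyme's alkaline buffer, and so reject good candidates that prefer mild acid.

Your one-step window is that buffer. It covers most or all of the rapid rise for vertical force, but only an early fragment for centre of pressure. Because these curves fluctuate, a fragment's slope can depend heavily on its endpoints, and you might reject a good channel as erratic.

I would use the fractions of height. The steep phase runs for about 0.5–0.75 stride in vertical force, 1.5–2 strides in the mediolateral signal, and longer still in the anteroposterior one, despite its repeating every step. Those timings are visual estimates from limited data, so plot your own curves until they level off. Fit from 10% to 90% of the rise above the first point, and overlay the lines. This gives consistent coverage without guaranteeing better reliability, so shift the thresholds a little and see whether the same channel wins.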